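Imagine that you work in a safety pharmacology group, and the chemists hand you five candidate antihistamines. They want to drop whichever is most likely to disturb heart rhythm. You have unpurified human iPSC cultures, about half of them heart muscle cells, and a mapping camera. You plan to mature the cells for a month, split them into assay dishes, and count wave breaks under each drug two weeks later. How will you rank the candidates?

Your ranking depends heavily on the day you split those cells. At around day 20, cardiomyocytes in these mixed cultures can lose much of their knack for knitting back together. Split them at a month and you are likely to get loosely linked clumps that break waves without any drug. Your worst compound might simply be the one that landed in the worst dishes.

So reverse the order. Split first, on days 12-18, once beating is coordinated, and mature the cells in the assay dishes. Use one splitting day for everything, and wait at least 10 days. You can still record at six weeks.

Before dosing, pace at 60 and then 100 beats per minute, since some faults only appear at speed. You want every stimulus captured, every wavefront whole, and velocities comparable to undissociated wells of equal age. Then rank the drugs by change from baseline, relative to vehicle.

That day 20 figure rests on one laboratory's experience. With your own line, try splitting on days 14, 18 and 24, and map them at one age.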